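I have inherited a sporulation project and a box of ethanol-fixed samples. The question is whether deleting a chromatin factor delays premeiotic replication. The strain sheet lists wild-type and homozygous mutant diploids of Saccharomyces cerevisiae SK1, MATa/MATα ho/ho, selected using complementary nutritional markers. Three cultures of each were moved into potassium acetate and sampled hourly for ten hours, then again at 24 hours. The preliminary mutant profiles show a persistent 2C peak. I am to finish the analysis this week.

My first question is whether the 2C cells were able to enter meiosis at all. That is a real worry in fission yeast diploids made from standard h⁺ and h⁻ parents by ade6 complementation. Some of those cells express one mating type or mate, probably because mat1 keeps switching, and they distort the histogram. There I would want nonswitching parents with a drug marker linked to each allele.

These strains, however, are ho/ho budding yeast. They lack the functional endonuclease that initiates switching, so they are stable MATa/MATα diploids. I have no reason to rebuild them, and the ordinary analysis applies.

1. I will rehydrate the fixed cells, digest with RNase and proteinase K, and stain the DNA, treating both genotypes together so that staining differences do not shift the peaks.
2. I will sonicate briefly and gate single cells by pulse width and area, because two attached 2C cells can pass for one 4C cell.
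3. I will compare the starting samples. Both genotypes should be mostly in G1, or a difference in pregrowth could look like a meiotic delay.
4. I will estimate the 2C, S-phase and 4C fractions at each time with the same settings, taking care with late samples that contain asci.
5. For each culture, I will find when half of the cells that eventually replicate have done so. I will also record the plateau, since late replication and failure to replicate are different phenotypes.
6. I will count DAPI-stained nuclei through the series and asci at 24 hours, because DNA content alone cannot show that meiosis followed.
7. I will compare genotypes with the independent cultures as my replicates.

If the mutant starts from a similar G1 population and consistently leaves 2C later, I will report delayed premeiotic replication. Whether the gene acts on replication itself or on an earlier step of meiotic entry will need a separate experiment.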